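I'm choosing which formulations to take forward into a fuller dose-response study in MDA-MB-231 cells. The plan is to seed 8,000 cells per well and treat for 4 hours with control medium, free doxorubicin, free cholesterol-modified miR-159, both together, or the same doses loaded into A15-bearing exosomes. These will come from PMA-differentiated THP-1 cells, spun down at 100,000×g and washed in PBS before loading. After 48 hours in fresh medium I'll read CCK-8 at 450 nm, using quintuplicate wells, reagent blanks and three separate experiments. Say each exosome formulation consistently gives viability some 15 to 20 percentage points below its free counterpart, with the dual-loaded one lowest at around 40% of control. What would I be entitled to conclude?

I'd start with what CCK-8 assumes, which is that cells stay in the well and reduce the dye roughly in proportion to their number. Adherent MDA-MB-231 cells suit that well. Doxorubicin absorbs at 450 nm, but it is removed two days before reading, so interference should be negligible. Arrested cells can enlarge and remain metabolically active, so I'd read the result as metabolic activity, combining death and slowed growth.

Comparing free and packaged drug also assumes that the carrier does little by itself. These vesicles carry macrophage proteins and RNA, A15 binds integrins, and some PMA could carry over. A similar gap for every cargo is compatible with a carrier effect, and I have no unloaded-exosome arm to measure one. To explain the whole gap, though, the vesicles would need to lower the signal by at least 15 to 20%, and more if their effect multiplies that of the drug, after only four hours of contact. Washing should remove most free PMA and cytokines, and macrophage vesicles at ordinary doses are not generally very toxic to these cells. I think a small contribution is more likely than the entire effect, although these data cannot exclude it. Either way, the complete formulation would still be the more inhibitory treatment, which is what I am screening for.

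I'd therefore conclude that, at these doses, each exosome formulation lowers CCK-8 viability more than its free counterpart, and that the dual-loaded one, at about 40% of control, is the best candidate to take forward. Improved delivery is a plausible explanation, but I couldn't yet claim it, or claim synergy, A15 targeting or a sequence-specific miR-159 effect. In the dose-response study I'd keep the single-loaded and free comparators, and add particle-matched unloaded exosomes and a scrambled cholesterol-RNA to establish where the advantage comes from.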